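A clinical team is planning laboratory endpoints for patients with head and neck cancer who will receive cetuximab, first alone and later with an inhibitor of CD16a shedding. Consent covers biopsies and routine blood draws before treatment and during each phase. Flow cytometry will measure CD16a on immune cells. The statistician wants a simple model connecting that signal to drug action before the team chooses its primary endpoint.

Biopsy staining seems the natural endpoint, but it mixes cleavage with other turnover. With synthesis p, shedding rate s and internalisation rate i, surface receptor follows dR/dt = p − (s + i)R, settling at R = p/(s + i). Blockade reduces s, yet R can still fall if p drops or i rises, as probably happens within tumours. Measure blood NK cells instead, where loss appears to track shedding more closely. Confirm that cetuximab lowers their CD16a-positive percentage from baseline, then test whether the inhibitor restores it. This rests on limited mouse evidence, so verify it in the first patients.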